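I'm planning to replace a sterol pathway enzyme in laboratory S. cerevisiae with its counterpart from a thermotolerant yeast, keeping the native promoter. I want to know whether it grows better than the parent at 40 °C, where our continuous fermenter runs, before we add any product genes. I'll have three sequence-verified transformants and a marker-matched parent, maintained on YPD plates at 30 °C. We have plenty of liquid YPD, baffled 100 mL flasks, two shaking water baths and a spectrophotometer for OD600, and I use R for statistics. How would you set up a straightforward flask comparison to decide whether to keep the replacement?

A real advantage will only show if the cells spend long enough at 40 °C for heat to limit them. Yours will start with membranes and proteins made at 30 °C, and yeast near its upper limit can manage several doublings before slowing or stopping. A single growth curve could therefore make the strains look alike even if only one can keep dividing. I think that is the main risk, because your fermenter depends on the rate they can sustain.

Sterols in YPD are unlikely to mask the replacement, since aerated S. cerevisiae takes up very little. Three verified transformants and a matched parent make a stray mutation or marker effect an unlikely explanation for a consistent gain. The native promoter might not express the new enzyme ideally, but that is part of the construct you are judging.

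I would run the comparison as serial transfers at 40 °C. Grow the three transformants and three separate parent colonies overnight at 30 °C, then inoculate 20 mL of prewarmed YPD at OD600 0.05, with one flask of each culture in each bath. Read every 90 minutes or so during the day and dilute into fresh, prewarmed medium before OD reaches about 1, diluting further for overnight intervals. Continue for roughly 20 generations, or until a culture stalls. In R, fit log OD against time within each passage, and compare rates from the final passages, averaging the two baths for each culture. Keep the replacement if all three transformants sustain faster growth than the parent, beyond the spread among parent cultures, or keep growing after it stops.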